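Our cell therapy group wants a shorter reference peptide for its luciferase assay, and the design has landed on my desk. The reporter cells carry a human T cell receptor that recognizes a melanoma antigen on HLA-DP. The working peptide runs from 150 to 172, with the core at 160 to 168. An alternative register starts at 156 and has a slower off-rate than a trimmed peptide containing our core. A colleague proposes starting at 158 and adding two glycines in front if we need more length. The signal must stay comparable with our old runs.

What I most need to protect is the native stretch from 156 to 159, which is P-4 to P-1. A start at 158 covers the textbook backbone contacts, yet residues farther out can be worth severalfold in potency. Two glycines would restore the length without the side chains, so I would expect only partial rescue if this flank matters.

The off-rates do not persuade me to cut. Our register was measured in a trimmed peptide, which may understate its stability, and a long-lived alternative need not reduce stimulation anyway.

First, I subtract four from our P1 position and take 156 to 172 as the working design.

Second, I locate the alternative P1. An anchor before 156 would vanish without further trimming. This one lies inside the flank, and I will retain it, since we need a comparable signal and have no requirement for a single register.

Third, I keep 160 to 168 unchanged. Upgrading its anchors might tighten binding and still lose the receptor's response.

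Fourth, I order starts at 156, 157 and 158 to compare with the parent. My colleague's version, with glycines at 156 and 157, becomes the control that separates length from side chains. Every peptide ends at 172 and has the same end groups.

Fifth, I run full dilution series side by side and fit light output = baseline + (maximum − baseline) × dose / (EC50 + dose). One high dose could hide a loss of potency. I will approve a shorter reference only when independent repeats preserve both EC50 and maximum. Better activity after disrupting the register at 156 would give me reason to suspect competition and reconsider.

I should tell the group that P-4 is a precaution drawn largely from a single mouse epitope. Some epitopes need less flank and some do suffer competition, so our own titrations get the last word.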